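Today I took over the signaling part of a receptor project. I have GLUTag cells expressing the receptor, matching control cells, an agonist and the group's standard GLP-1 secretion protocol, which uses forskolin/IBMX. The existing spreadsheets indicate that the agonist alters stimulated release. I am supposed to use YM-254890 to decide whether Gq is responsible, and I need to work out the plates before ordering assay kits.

Use 300 nM PMA (phorbol 12-myristate 13-acetate) as the stimulus. If I kept our standard recipe, YM would pull secretion down regardless of the receptor, even at 100 nM. I could then miss relief of inhibition or mistake a general decline for a blocked enhancement. PMA enters the pathway after Gq, and its response withstands YM.

I'll need a calcium titration first, starting around 100 nM YM for 15–30 minutes, to find the least that gives nearly full block while sparing responses to 15 mM KCl.

For secretion, I count twelve conditions: baseline, PMA and PMA with agonist, crossed with vehicle or YM and both cell populations. Each gets two hours in 1 mM glucose.

My first check is whether YM leaves PMA-only release alone. My second is whether the agonist still does anything. If it doesn't, I'll pilot 50 mM KCl, though it has less evidence behind it.

Then I'll compare 100 × (agonist plus PMA / PMA − 1) between pretreatments over independent runs, keeping raw values in view. A smaller effect under YM points toward Gq.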